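A washout is meant to provide drug-free cells for the next experiment. I've been reading that lung cancer cells surviving long exposure to alectinib can still have its target switched off a day after rinsing, possibly because they hold on to the drug. A fresh dose may then look feeble against controls that are themselves inhibited.

Immunologists have a related difficulty. They feed a self protein to dendritic cells, which display its fragments, and look for increased T cell receptor signalling. A real responder can show little increase, probably because unfed cells already display their own copy. Either way, the baseline seems to include the treatment.

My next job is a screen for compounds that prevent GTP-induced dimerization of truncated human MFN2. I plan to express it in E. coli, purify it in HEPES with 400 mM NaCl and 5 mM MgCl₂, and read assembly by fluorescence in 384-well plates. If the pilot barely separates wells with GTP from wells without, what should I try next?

My negative wells also have a history of exposure, and any stimulus left from it would narrow the window. The bacteria make the input, as dendritic cells do, and the protein carries it through washing, as the cancer cells may. I could waste weeks changing dyes, or miss blockers because assembly happened before they arrived.

For MFN2 the carryover is established: those buffers leave it holding host nucleotide and mostly dimeric. Since the dimers outlast hydrolysis, I shouldn't count on waiting. I'll repurify without magnesium, using 1 M NaCl through lysis and Ni-NTA and 800 mM for overnight dialysis. Only the gel filtration buffer will get 5 mM MgCl₂ and 150 mM KCl. I'll repeat the pilot once light scattering shows monomer and HPLC of a denatured aliquot shows no nucleotide.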